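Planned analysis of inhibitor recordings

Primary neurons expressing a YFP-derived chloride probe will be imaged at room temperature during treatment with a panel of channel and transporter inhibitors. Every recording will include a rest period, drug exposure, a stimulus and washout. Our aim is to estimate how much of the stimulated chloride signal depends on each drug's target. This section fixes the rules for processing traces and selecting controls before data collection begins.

The customary analysis assumes that blocking a channel can only hold chloride steady or reduce it, and assigns any increase to acidification. That ignores voltage. A drug that depolarizes the cell can drive chloride inward through the pathways it spares. The passive level is [Cl]out × 10^(Vm/59), for Vm in millivolts, and grows about 1.5-fold per 10 mV of depolarization. We will therefore follow six steps, giving the second and third the greatest weight.

1. After a stable period in tetrodotoxin and matched vehicle, each drug will be given alone until the ratio settles. This displacement will be an outcome in its own right, and the settled value will be the reference for stimulation.
2. Treatment will be repeated after gluconate substitution lowers bath chloride to about 8 mM, close to the internal concentration. An abolished increase will count as evidence of entry. A retained increase will prompt checks for pH and optical artifacts. We will also image pH, which gluconate substitution may affect.
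3. Current-clamp recordings will cover the drug, the agonist and the two combined. They will reveal drug-induced depolarization, including extra excitation when a shunt is removed. An unchanged voltage during agonist will exclude weaker excitation as the reason for a smaller signal.
4. Gramicidin perforated patches will supply resting and chloride reversal potentials. We will infer passive entry only where Vm exceeds reversal, which may not happen in young or chloride-loaded cells.
5. A one-minute exposure to 20 mM potassium will test whether depolarization mimics the increase, allowing for potassium's additional suppression of KCC2 extrusion.
6. Baseline, peak and recovery will be analyzed independently across several inhibitors, since all have off-target actions.

Support for this mechanism is sparse and indirect. We will check it by applying drug at a fixed voltage, and will not extrapolate magnitudes to intact tissue.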